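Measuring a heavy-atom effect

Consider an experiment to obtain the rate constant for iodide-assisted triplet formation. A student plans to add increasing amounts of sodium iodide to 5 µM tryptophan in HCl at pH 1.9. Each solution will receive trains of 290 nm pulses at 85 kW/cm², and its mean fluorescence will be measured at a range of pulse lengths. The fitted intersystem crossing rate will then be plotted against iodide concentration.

Each point on such a curve averages the emission over one pulse length. Longer pulses give molecules more time to collect in dark states, so the average ordinarily declines. In this acid, however, tryptophan with no or sub-millimolar buffer declines for only 200–300 ns before rising over 0.5–10 µs. The cause is thought to be excitation-induced conversion of the dim cation to the brighter zwitterion. Because triplet relaxation occupies the same interval, the fitted rates, and hence their slope against iodide, could be wrong.

HEPES reduces the rise progressively and leaves it negligible at 40 mM, although pH 1.9 is far outside its customary range. Modeling proton exchange is the alternative when buffer must be scarce, but that requires triplet rates known beforehand.

The student should first compare unbuffered, HEPES-containing and ionic-strength-matched NaCl solutions at pH 1.9 and 85 kW/cm². Salt is an acceptable substitute only if it also removes the rise. Otherwise, every solution, including the iodide-free reference, should be made with 40 mM HEPES and then adjusted to pH 1.9.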